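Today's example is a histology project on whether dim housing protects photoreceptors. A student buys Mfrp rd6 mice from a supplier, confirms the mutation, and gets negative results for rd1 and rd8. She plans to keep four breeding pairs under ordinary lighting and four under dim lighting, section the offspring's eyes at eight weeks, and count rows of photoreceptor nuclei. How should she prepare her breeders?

She should test each one for Pde6b rd10 before pairing. This allele has turned up in purchased rd6 stock, and her rd1 assay cannot see it, because that assay examines exon 7 and rd10 lies in exon 13.

Imagine that two carriers land under ordinary lighting. They look like any other rd6 mice, but about a quarter of their pups lose the outer nuclear layer by six weeks. Her slides will faithfully record that loss, and she will blame the lamps.

So she amplifies exon 13 separately and Sanger sequences c.1678C>T. On the coding strand, C alone is wild-type, overlapping C and T means a carrier, and T alone means a homozygote. She breeds only rd6 homozygotes free of rd1, rd8 and rd10.

She should also borrow an optical coherence tomography scanner and check the first litters at four and six weeks. Detachment or severe thinning in a subset suggests a second mutation, possibly one she never tested for. Nobody knows how common rd10 is in such stocks, but checking hers takes one amplicon per mouse.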